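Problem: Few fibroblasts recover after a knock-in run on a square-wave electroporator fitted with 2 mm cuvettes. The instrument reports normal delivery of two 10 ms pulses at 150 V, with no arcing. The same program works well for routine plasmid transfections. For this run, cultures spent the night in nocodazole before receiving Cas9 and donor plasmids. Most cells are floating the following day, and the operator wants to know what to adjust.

The likely cause is that arrested fibroblasts tolerate less field strength than untreated ones. Field strength equals voltage divided by gap, so 150 V across 2 mm is 750 V/cm, which can kill most cells after overnight nocodazole even when the instrument works perfectly.

Restart at 125 V, or 625 V/cm. Do not copy the 250 V setting intended for 4 mm cuvettes. Limit the arrest to 15 hours at 0.7 µg/ml, since longer exposure costs survival. Compare about 113, 125 and 150 V, dividing next-day live counts by those of equally seeded, drug-treated cells that received no pulse. Keep the setting with the greatest number of live transfected cells.

Alternatively, omit the overnight step, whose benefit is small. Pulse untreated cells at 150 V with 70 µg/ml nocodazole in the cuvette, plate in drug-free medium, and refresh it after 15–18 hours. This may give around four times the apparent knock-in. Support is limited to one reporter line and reports conflict, so check it against a DMSO-matched sample, with PCR and sequencing of both junctions.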